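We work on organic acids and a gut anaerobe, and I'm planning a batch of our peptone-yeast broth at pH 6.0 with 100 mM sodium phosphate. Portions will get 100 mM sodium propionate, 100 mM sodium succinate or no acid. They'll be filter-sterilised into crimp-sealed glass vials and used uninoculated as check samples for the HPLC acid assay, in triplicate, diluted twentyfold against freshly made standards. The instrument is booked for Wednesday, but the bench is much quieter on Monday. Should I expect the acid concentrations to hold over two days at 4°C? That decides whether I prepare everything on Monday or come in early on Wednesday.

By Wednesday, Monday's vials would differ from the fresh standards in having spent two days cold, in broth, under a crimp seal, so it comes down to whether any of that can remove or add acid.

Microbial growth would be the quickest route, since peptone and yeast extract support plenty of organisms and some consume succinate. But the portions are filter-sterilised, sealed and uninoculated, and 4°C would leave a stray contaminant little chance of making a dent in 100 mM. Neither acid reacts appreciably with broth components under those conditions.

Propionic acid is volatile, which could matter in an open, acidified sample. With a pKa near 4.9, though, it is over 90% ionised at pH 6.0, and the remainder strongly favours water over a small, cold headspace. Even if adding the salts nudges the pH, that changes little, and the seal prevents both continued escape and concentration by evaporation. Succinate is effectively nonvolatile, and any binding to glass or septum would be negligible at this concentration.

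Cooling also raises the question of precipitation. Both sodium salts are far below their solubility limits, and the broth's small amounts of calcium and magnesium could not remove a meaningful share of either. Concentrated dibasic sodium phosphate can crystallise in a fridge, but yours is only 100 mM and mostly in the very soluble monobasic form.

That leaves the broth itself, which may contribute a little succinate or peaks near your analytes. Such background would be there whichever day you made it, and your no-acid portion already shows it. The twentyfold dilution brings the acids to 5 mM and reduces the phosphate equally, so there is little buffer left to distinguish the injections from the standards, and storage does not alter that either.

I would expect both concentrations to hold well within the precision of the assay. Prepare everything on Monday, keep the vials at 4°C, and dilute and run them on Wednesday as planned.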